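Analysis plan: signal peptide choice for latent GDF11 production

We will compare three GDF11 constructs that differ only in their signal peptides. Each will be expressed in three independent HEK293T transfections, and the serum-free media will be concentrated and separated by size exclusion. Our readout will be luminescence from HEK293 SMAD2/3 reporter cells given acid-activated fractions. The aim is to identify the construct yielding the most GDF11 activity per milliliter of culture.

The primary outcome will be activity inhibited by GASP1, which is selective for GDF11 and GDF8. Total activity could flatter a weak construct, because acid may activate copurifying host factors that drive this reporter. Those factors would be undetectable beforehand and dose-dependent afterward, just like GDF11. Latent TGFβ is a candidate, but the evidence is slight, so we will determine background for each preparation.

Every production run will include an empty-vector culture, matched for medium volume, fold concentration and fractions pooled. Preparations, mocks and buffer will spend one hour at pH 2.5 before neutralization, with untreated aliquots retained. All will be assayed at several non-saturating dilutions in the presence and absence of 100 nM GASP1. A plate will be accepted only if GASP1 silences a comparable amount of mature standard. That standard will be GDF11, which can be roughly six times as potent as GDF8 in these cells.

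Responses will be interpolated on the nonlinear standard curve before any subtraction. We will calculate A = (U − B) × D, where U and B are the equivalents in uninhibited and GASP1-treated wells and D is the dilution factor. To test the assumption of additivity, we will require consistent values across dilutions and recovery of GDF11 added to activated mock.

We expect B to approximate the activated mock at equal dilution. Signal found in mock but absent from treated buffer will be attributed to medium-derived material. Preparations dominated by background will undergo more purification before being scored.

For independent confirmation, latent preparations will be applied to reporter cells transfected the previous day with the activating protease TLL2. Controls will comprise mock material, added GASP1 and cells lacking TLL2. The two activation routes need not be equally efficient.

Constructs will be ranked by A multiplied by pool volume and divided by culture volume. Values will be presented as GASP1-sensitive mature GDF11 equivalents, with no claim about mass released.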